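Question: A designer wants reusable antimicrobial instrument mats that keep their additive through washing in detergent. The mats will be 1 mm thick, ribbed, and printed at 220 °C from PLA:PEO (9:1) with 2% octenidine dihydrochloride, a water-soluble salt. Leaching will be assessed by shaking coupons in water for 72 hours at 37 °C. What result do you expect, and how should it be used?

Model answer: The test relies on an additive keeping its original solubility through manufacture. If processing lowers that solubility, little enters the liquid even when the solid offers little resistance.

The coupons will probably lose under 1% to water. The designer could mistake this for permanent retention, although detergent might strip the mats.

At about 220 °C, this salt can become poorly water-soluble while retaining activity, possibly by loss of HCl. Leachable drug should therefore be measured in a medium that dissolves the heated form, starting with 2 wt% Tween 20, where this blend can lose nearly everything in three days. Measure the solubility of similarly heated drug in it at 37 °C, and use a volume of at least 3 × load / solubility. Test the actual detergent alongside before claiming that the mats withstand washing.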